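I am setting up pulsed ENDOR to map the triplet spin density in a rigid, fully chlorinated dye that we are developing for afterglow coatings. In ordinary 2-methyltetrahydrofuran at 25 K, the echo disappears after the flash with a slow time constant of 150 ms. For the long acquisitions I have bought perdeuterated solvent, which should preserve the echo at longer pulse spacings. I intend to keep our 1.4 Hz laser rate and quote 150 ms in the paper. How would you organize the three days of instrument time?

What stands out is that you are changing the solvent isotope around a triplet that decays at under 7 s⁻¹. Intrinsic and matrix rates add, so losing 1 s⁻¹ or so from the matrix would noticeably lengthen its life. Having no hydrogen on the dye does not prevent this, possibly because neighboring C–H vibrations can take up its energy. Spend the first morning remeasuring the lifetime.

1. Adopt a provisional value. Allow for an increase of about a third by multiplying 150 ms by 1.3 to 1.4, and work with 210 ms. The evidence for this factor is narrow, and your dye could change much less.

2. Calculate a rate limit. For a tolerable surviving fraction r, use f ≤ 1/[τ ln(1/r)]. With r = 0.01, that is about 1 Hz. Your present rate would carry roughly 3% of the triplets into the next flash, about four times what you expect.

3. Measure in the deuterated glass at 25 K. Flash at 0.5 Hz and follow the echo for at least five expected lifetimes, about 1.1 s. Go further if it has not reached baseline.

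4. Fit the two stages separately. The early change reflects loss of spin polarization. The later decay of the absorptive signal gives the lifetime, as long as spin–lattice relaxation is much faster.

5. Recalculate the rate from that fit. Halve it as a test, and begin ENDOR only when signal per shot and fitted lifetime agree at both rates. At 1 Hz, the same number of shots will take 40% longer than you had planned.

6. Quote each lifetime with its temperature, solvent and isotopic composition, and match these in any phosphorescence check.

Before attributing a difference to deuteration, compare identically prepared tubes using Δk = 1/τ_H − 1/τ_D, because oxygen content and glass quality can also shift the decay.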